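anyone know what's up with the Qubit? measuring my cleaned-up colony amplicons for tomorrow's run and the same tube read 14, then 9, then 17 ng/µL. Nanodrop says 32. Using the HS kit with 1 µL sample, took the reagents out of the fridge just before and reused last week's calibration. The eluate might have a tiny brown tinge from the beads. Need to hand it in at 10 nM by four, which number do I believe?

None of them yet. The Qubit is probably fine, but cold reagents, 1 µL pipetting and an old calibration make those readings unreliable, and beads can add scatter. The Nanodrop probably reads high because it also sees leftover primers, nucleotides and beads. You can redo this in about 45 minutes.

Let the reagents and standards reach room temperature in the dark, about 30 minutes. Meanwhile, put the sample on the magnet for five minutes and move the clear eluate to a fresh tube.

Make fresh working solution (dye 1:200, unless premixed) and run new standards at 10 µL plus 190 µL. Measure your sample in triplicate at 2 µL plus 198 µL, entering that volume on the instrument. Vortex, wait two minutes, and avoid bubbles or warming the tubes in your hand. If they agree within about 10%, use the mean.

If they still scatter, read standard 2 as a sample. It should give 10 ng/µL, and if it doesn't, borrow another kit or Qubit. If time runs out, hand it in undiluted and ask the facility to quantify it.

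For 10 nM, you need 0.0066 ng/µL times the length in bp, including adapters, so 3.3 ng/µL for 500 bp. Even your lowest reading is enough for anything up to about 1.3 kb.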